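Can a measure of vulnerability travel? Wheat varieties that shrug off bunt fungus outdoors may fall to it after prolonged refrigeration and life in a greenhouse, probably because the cold undermines some resistance. Judged indoors alone, perfectly useful breeding material gets thrown away.

Drugs can flatter too. Targocil stops staph bacteria multiplying in laboratory broth, but in human serum much more of it may fail to prevent the wall-polymer build-up it ought to block. Why remains unknown. Each time, realistic conditions reveal a tougher organism.

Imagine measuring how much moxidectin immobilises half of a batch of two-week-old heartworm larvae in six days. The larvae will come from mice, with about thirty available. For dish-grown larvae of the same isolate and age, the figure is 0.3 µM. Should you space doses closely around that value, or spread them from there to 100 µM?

Close spacing trusts a number from artificially raised creatures, which often give way too readily. The dish is this experiment's greenhouse, and doses chosen there would leave the mouse-grown larvae wriggling, falsely suggesting drug resistance.

Choose the wide spread. Host-reared larvae need around 50–65 µM, an approximate figure, probably because their dish-grown counterparts are stunted and fragile despite moving well. Test 0.3, 3, 10, 30, 60 and 100 µM beside a solvent control, first making sure that the highest doses stay dissolved in the assay medium.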